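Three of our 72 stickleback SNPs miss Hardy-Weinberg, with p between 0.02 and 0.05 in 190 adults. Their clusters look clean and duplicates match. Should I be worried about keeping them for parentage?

No, keep them. Testing 72 SNPs at 0.05 should give three or four failures by chance (72 × 0.05 = 3.6), and you have three. None comes near a Bonferroni threshold of about 0.0007, and the clean clusters and matching duplicates give you no other reason to doubt them.

Run the parentage with all 72, allowing a small genotyping error rate, with 1% a usual starting value. Once you have confident assignments, glance at the parent and offspring mismatches per locus, which reveal null alleles better than Hardy-Weinberg tests do. I'd only drop a SNP if it repeatedly gave opposite homozygotes in otherwise well matched pairs.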